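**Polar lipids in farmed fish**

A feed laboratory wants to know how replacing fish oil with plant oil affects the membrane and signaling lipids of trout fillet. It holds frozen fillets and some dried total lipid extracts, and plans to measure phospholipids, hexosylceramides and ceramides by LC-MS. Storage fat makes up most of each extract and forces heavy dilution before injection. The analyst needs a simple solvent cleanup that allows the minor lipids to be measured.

Fat can be drawn into hexane while polar lipids remain in methanol, but the methanol's water content decides how much ceramide survives. The familiar choice of 95% methanol retains phospholipids and hexosylceramides well. Ceramides, however, are only weakly polar and behave more like cholesterol. Water drives dissolved hexane out of the methanol layer, which probably makes it a poorer solvent for them.

In a single partition with two volumes of hexane to one of methanol, expect 5% water to cost more than half the ceramide signal obtainable with anhydrous methanol. At 2% water the cost is about a quarter, and most triglycerides and cholesteryl esters are already removed. Short-chain ceramides should not be presumed safe.

Begin by spiking about 3 mg of tissue with class-matched internal standards, including a deuterated ceramide, and then extract and dry the lipids. Add 2 mL of hexane and 1 mL of methanol containing 2% water by volume, measured carefully. Vortex for three 30-second periods and centrifuge for five minutes. Reserve the upper layer and evaporate the lower one under nitrogen at 30°C. Reconstitute it at a higher concentration than the crude extract allowed. This can improve ceramide detection despite the loss, whereas the standards only correct the calculated amounts.

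These expectations have a narrow experimental basis, and oily fish needs its own check. Run triplicate portions of pooled extract with 0%, 2% and 5% water. For every class, find the amounts in methanol (M) and hexane (H), correcting for dilution and response, and calculate f = M/(M + H). Verify that each standard divides like its class, then select the lowest water content that removes sufficient triglyceride.

Where recovery is still poor, re-extract the hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but fat carryover must be measured again.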